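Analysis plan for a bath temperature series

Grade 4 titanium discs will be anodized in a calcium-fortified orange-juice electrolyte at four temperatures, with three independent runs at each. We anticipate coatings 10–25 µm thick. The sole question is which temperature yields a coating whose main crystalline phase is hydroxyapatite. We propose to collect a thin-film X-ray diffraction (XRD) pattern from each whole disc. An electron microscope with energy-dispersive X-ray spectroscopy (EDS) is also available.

XRD of the intact discs will answer this question as proposed. Coatings of this type need sectioning when they are to be ranked by near-surface Ca/P, because EDS of the face can read several tenths above a polished section and favor the wrong recipe. Our only outcome is phase identity, which diffraction measures directly. No elemental ratio enters the decision.

The analysis will proceed as follows.

1. All discs will be rinsed and dried in the same way, then coded so that the analyst does not know their bath temperatures.

2. We will verify the diffractometer's peak positions with a reference material and scan an uncoated disc to locate the substrate reflections.

3. Each coated disc will be mounted level and scanned with the same incidence angle, angular range, step size and counting time, so that the patterns are comparable.

4. Patterns will be matched against references for hydroxyapatite, titanium, anatase, rutile and other plausible products, including tricalcium phosphate, calcium titanate and calcium carbonate. Identifying hydroxyapatite will require several matching reflections, since individual peaks can overlap.

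5. Setting aside the substrate peaks, we will classify hydroxyapatite as the dominant crystalline phase, a lesser phase, or undetected. We will not present raw peak heights as weight fractions, and our conclusions will concern crystalline material only.

6. After decoding, we will tabulate the classifications by temperature and run. A temperature qualifies if hydroxyapatite dominates in all three runs.

Any EDS spectra collected during imaging will serve only to confirm that calcium and phosphorus are present, for which the top view is sufficient. No temperature will be excluded for a ratio that departs from 1.67.

The discs will remain whole, and every temperature that qualifies by diffraction will go forward.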